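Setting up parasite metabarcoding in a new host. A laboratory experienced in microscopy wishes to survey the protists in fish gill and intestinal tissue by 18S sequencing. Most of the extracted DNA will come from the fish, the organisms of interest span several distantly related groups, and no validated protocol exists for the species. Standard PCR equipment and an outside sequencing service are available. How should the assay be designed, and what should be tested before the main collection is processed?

Start with broad eukaryotic 18S V4 primers and a fish-blocking oligo carrying a 3′ C3 spacer. Sequence the host's 18S, then design the blocker to overlap a primer site and extend into fish-specific sequence. Use a non-proofreading polymerase, since proofreading can degrade blockers.

Check primer coverage against PR2. Microsporidia, diplomonads and myxozoans often need separate assays.

Pilot both tissues using microscopy-positive samples, extraction blanks and fish DNA spiked with serial dilutions of known protists. Compare no blocker with fivefold and tenfold excesses over primer, and sequence them all. Choose the lowest dose that gives good detection without losing expected taxa, and use the remaining host fraction to set sequencing depth.

If blocking is inadequate, try a PNA clamp or metazoan-avoiding primers. Keep matching tissue for histology, since gut DNA may reflect food rather than infection.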